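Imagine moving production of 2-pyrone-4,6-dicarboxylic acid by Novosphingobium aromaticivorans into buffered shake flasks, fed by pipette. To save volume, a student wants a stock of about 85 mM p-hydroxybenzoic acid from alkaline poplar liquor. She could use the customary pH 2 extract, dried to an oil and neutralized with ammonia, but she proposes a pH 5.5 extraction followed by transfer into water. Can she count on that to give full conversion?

No, she cannot. The customary oil can bring about four ammonium ions per substrate molecule and convert poorly when concentrated. Whether ammonium or accompanying organics are to blame remains open. Her proposal lowers the ratio to about one, but it has not been shown to convert better at equal strength.

She should note the base consumed, measure the substrate and calculate total ammonium in the flask, watching for roughly 100 mM. Then she should test weaker stocks, and try her proposed extraction only if those give too little product.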